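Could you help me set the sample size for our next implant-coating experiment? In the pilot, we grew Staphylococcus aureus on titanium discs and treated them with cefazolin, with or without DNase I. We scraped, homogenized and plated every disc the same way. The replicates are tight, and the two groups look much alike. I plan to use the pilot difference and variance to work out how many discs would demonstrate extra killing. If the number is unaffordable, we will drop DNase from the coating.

A power calculation from this pilot could make you discard a useful ingredient. Staphylococcal clumps can survive homogenization, and each produces one colony. If DNase splits them, survivors yield more colonies, so a fivefold drop in viable cells per clump would cancel an extra 80% kill. Adding discs cannot remove that bias.

First repeat the pilot with vehicle (V), DNase (E), cefazolin (A) and both (C), counting treatment fluids and rinses too. In mean log10 counts, positive E − V suggests dispersal, although zero does not exclude it. Estimate (C − A) − (E − V) with its confidence interval. A negative value supports extra killing only if dispersal inflates counts similarly with and without cefazolin.

Above all, examine the homogenates microscopically. If clumping differs, wash out the drug and mildly sonicate half of every sample until counts plateau. Confirm that particle sizes match and that a dispersed control culture is unharmed. These corrections need validating on your discs.

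Then size the experiment using the variance at matched dispersion and the smallest benefit worth pursuing.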